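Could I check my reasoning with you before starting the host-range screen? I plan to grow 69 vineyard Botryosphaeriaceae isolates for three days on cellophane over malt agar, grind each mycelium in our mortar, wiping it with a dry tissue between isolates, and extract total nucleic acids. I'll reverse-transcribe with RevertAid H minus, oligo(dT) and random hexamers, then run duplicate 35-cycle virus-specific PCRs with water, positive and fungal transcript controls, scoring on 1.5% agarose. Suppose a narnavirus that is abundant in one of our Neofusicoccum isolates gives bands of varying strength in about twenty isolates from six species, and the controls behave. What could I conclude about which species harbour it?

The measured material is viral RNA, which should originate in each isolate's mycelium. Cellophane leaves the agar behind, and separate plates offer little opportunity for transfer. Grinding changes this. Most of the homogenate goes into the extraction tube, but some stays in the pores of the mortar and on the pestle. A dry tissue removes visible material without destroying RNA, and the next mycelium scours the residue into its own extract.

Carried-over RNA then purifies with the recipient's nucleic acids, is copied by the random hexamers and yields exactly the expected amplicon. Some will degrade, but a short surviving fragment is enough, and narnaviruses can reach very high copy numbers. As a rough estimate, 0.1 mg of residue in 100 mg of mycelium is a thousandfold dilution, costing only about ten cycles. A source detectable at 15 to 20 cycles would therefore still give a band at 35, and smaller traces could persist through several grindings. Each truly infected isolate would replenish the residue, producing bands of varying strength across unrelated species.

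The controls cannot reveal this. The water never touches the mortar, the positive control shows that PCR works, and the fungal transcript shows that amplifiable cDNA was made. Duplicate PCRs share the same extract. Real infections can also vary in titre and cross species boundaries, so band strength cannot separate the explanations.

The result would support the virus's presence in the original Neofusicoccum isolate, but would not establish any additional host species. Each isolate should instead be ground in a disposable tube with fresh beads, or in its own bleach-treated, rinsed mortar, with known virus-free mycelium processed directly after the infected isolate. For existing extracts, positives clustering after strong samples in grinding order would suggest carry-over. A species should count as a host only after detection in a fresh, cleanly extracted subculture. Sequencing helps if it reveals distinct variants, whereas identical sequences would remain ambiguous.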